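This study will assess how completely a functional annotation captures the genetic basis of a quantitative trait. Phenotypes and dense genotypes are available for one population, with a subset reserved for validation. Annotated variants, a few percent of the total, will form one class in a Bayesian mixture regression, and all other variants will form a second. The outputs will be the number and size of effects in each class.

Outside counts will not be taken directly as missed signal. Through linkage disequilibrium, BayesRC can place small effects outside even a complete annotation. Whether these number hundreds or thousands varies between datasets for poorly understood reasons, so interpretation will rest on our own calibration.

We will tabulate mean counts by class and component over independent chains. We will then simulate phenotypes on the study genotypes, matching sample size, heritability and class sizes, with 0%, 10%, 25%, 50% and 75% of causal variants unannotated. Each setting will be refitted in replicate, and all settings consistent with the observed table will be reported. A match at 0% will mean that the counts establish no outside contribution, without proving its absence. Outside effects and variance may be real, and will be discounted only if simulated leakage is substantial.

Three secondary analyses will follow. Enrichment, the ratio of the classes' non-zero rates per variant, will be reported as probably conservative. Inclusion probabilities summed over 50 kb will identify large outside effects only weakly correlated with annotated variants. Validation accuracy will be compared with that of a single-class model.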